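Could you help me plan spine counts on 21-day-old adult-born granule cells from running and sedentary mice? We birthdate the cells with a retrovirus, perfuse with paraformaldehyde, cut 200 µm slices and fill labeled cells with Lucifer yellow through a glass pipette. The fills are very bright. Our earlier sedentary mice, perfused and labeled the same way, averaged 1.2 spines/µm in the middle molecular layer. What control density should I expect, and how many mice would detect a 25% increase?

Use your matched baseline of 1.2 spines/µm as it stands. A 25% increase gives 1.5, so design for a difference of 0.3 spines/µm.

Young granule cells can show little more than half their perfusion-fixed density when they are patched and filled alive in acute slices, possibly because new spines retract. Your mice are perfused before any cutting or filling, and fixed spines cannot retract. Your baseline also comes from the same procedure, so there is nothing to convert.

1. Calculate the standard deviation, s, of the mouse means in your earlier controls.
2. Estimate mice per group as 16 × s²/0.3², for 80% power at a two-sided 5% level. Confirm small numbers with a t-based calculation.
3. Sample the middle molecular layer at the same cell age, accepting only completely filled dendrites.
4. Keep brightness and imaging settings comparable between groups, since dim fills hide thin spines.
5. Count blind to housing, average within each mouse, and report the group difference with its confidence interval.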